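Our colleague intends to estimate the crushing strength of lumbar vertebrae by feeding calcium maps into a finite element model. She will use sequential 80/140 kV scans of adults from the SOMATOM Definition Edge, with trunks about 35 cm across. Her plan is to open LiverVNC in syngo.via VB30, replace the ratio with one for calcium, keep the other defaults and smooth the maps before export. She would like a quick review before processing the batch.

The plan needs one change above all: switch off the iodine beam-hardening correction. It assumes a head-sized ratio and adjusts for size as if the material were iodine. Calcium needs less adjustment, so at abdomen size its concentration comes out about a fifth low. The model would then describe weaker bone than is really there. Smoothing cannot remove this bias, and entering a body-derived ratio with the correction still on counts size twice.

I recommend this sequence.

1. Scan calcium standards spanning 50–300 mg/ml in a 35 cm phantom, using the patient protocol.
2. Plot low-energy against high-energy HU and fit the slope. This is the ratio to enter, and it should be near 1.57. The head value of 1.52 would cost roughly 60 HU at high concentrations. Any split-filter scans need their own calibration, since their ratio falls with size instead of rising.
3. In a separate scan, image 50, 100 and 300 mg/ml inserts beside a calcium-free control of the same base material. Decide beforehand what HU difference is tolerable.
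4. Read the control in the ordinary mixed image, because decomposition could corrupt it too.
5. Process once with her original settings and once with the correction off and the fitted ratio. Compare each set of virtual non-calcium values with the control. The original settings could stay if they passed, but expect them to fail here. Adopt the matched settings if only they pass, and use neither if both fail.

The fix is established on this scanner and version in 20 and 35 cm phantoms, within that concentration range. Accuracy in patients may be lower, which her report should state. She should hold the strength calculations until the phantom check passes, then build the models from maps made with the correction off and the size-matched ratio.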